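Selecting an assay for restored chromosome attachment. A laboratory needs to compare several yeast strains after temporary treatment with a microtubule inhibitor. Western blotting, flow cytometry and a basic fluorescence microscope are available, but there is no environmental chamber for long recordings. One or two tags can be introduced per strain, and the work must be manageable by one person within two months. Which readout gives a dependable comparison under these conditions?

Use a fixed-cell sister chromatid segregation assay, with one centromere marked by GFP and the spindle poles by Spc42-mCherry. One dot at each pole in anaphase shows that the chromosome ended up correctly attached, and no live recording is needed. The dot requires both an operator array and its GFP repressor, so obtain an established strain to cross in. If those count as your two tags, use DAPI in place of the pole marker.

- Synchronize MATa cells with alpha factor, then release into 15 µg/ml nocodazole for 90 to 120 minutes. Confirm spindle collapse in each strain.
- Wash thoroughly into warm medium and sample every 15 minutes for two hours, adding alpha factor back to block a second cycle.
- Fix for about ten minutes in 2 to 4% formaldehyde, since overfixing dims GFP, and image within a few days, focusing through each cell.
- Score 200 cells per sample, blind, in three independent experiments. Use a pilot to choose three or four informative times.
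- Include wild type, a DMSO control for each strain, and a known recovery mutant such as sgo1 deletion.

Report both the fraction reaching anaphase and the fraction of anaphases segregating correctly, because this distinguishes slow recovery from inaccurate recovery. With the array within about 2 kb of the centromere, split dots on short spindles also report biorientation, although sisters transiently rejoin, so even wild type won't reach 100%. Check that G1 cells have one dot to exclude existing aneuploidy.

A Pds1 or Clb2 western shows when APC/C becomes active, but cannot establish attachment or checkpoint satisfaction. Checkpoint mutants degrade both with chromosomes unattached, and after washout from a long arrest, even many wild-type cells can slip into anaphase with Mad2 still at kinetochores. How many may depend on the protocol, so judge errors against your own wild type. Flow cytometry checks arrest and release but cannot reliably detect single-chromosome errors. If tagging stalls, colony survival after washout is a useful, less specific fallback.

Allow three weeks for strains, one for the pilot and four for repeats and scoring.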